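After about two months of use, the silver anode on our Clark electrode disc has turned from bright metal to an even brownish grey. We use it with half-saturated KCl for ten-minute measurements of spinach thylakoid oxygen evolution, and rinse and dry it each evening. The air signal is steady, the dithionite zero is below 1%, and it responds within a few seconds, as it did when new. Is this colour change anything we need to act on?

No, that is the normal appearance of a working anode. As oxygen is reduced at the platinum cathode, silver is oxidised and combines with chloride from the electrolyte, leaving a layer of silver chloride that looks brownish grey. With a steady air signal, a zero below 1% and an unchanged response time, your electrode is in good condition.

Keep rinsing and drying it each evening, and store it in a closed container over silica gel, with no KCl left around the connector. There is no need to polish it just to restore the shine, since that removes silver and a freshly cleaned disc can take longer to settle.

The time to clean it is when the deposit becomes thick, black or flaky, or when drift, a rising zero or a slow response persists after you have replaced the membrane and electrolyte. Then rub the silver gently with a damp cotton bud and the manufacturer's polish, rinse well, reassemble and let the signal stabilise before recalibrating. Noting the raw air signal, zero and temperature each day makes any gradual decline easy to spot.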